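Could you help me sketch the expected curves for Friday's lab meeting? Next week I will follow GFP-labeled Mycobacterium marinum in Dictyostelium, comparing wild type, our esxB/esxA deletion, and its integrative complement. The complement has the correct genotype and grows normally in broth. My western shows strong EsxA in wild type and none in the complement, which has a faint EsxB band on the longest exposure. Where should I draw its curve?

Draw it close to wild type and label it provisional. Growth in amoebae appears to need less EsxA than a western can detect, and your strong control band shows only that wild-type amounts are visible. The faint EsxB also hints that its coexpressed partner is being made.

Keep the strain. Evidence for this expectation is limited, so test it in at least three independent infections. Using fold changes at a preselected time, calculate (complement − mutant)/(wild type − mutant). Values reproducibly near one validate your growth control, even with an empty EsxA lane.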